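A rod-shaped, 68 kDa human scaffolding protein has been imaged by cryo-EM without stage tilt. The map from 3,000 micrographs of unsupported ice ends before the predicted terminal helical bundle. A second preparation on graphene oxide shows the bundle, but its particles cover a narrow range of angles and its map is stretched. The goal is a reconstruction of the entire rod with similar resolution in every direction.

Writing off the unsupported particles as uniformly truncated would mistake an average for a census. Suppose a fraction f retains an ordered bundle, while the rest lose it, perhaps at the air–water interface. The aligned average is approximately

density = core + f × bundle.

For small f, the bundle falls below the display threshold, although intact molecules remain.

Among N particles, an intact view with frequency p contributes only Nfp images. These are easily absorbed into large partial classes or rejected. It follows that you should restore the full stack, remove the populous partial classes, and repeat 2D classification with more classes until no further complete views emerge. Select for bundle density and secondary structure. Limited experience favors this over 3D sorting, so check that the bundle survives refinement.

Because these molecules never touched graphene oxide, their orientations can differ. If they complement the supported set, merge the intact particles, remove duplicates and refine. Any shortfall sets the next collection:

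micrographs = additional intact particles needed ÷ intact yield per micrograph.

If complementary views never appear, test a 30–35° tilt, which trades signal for angles.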